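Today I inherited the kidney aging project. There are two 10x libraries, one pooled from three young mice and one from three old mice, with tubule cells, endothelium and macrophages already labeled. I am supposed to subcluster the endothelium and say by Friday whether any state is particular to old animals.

Age and library coincide here, so my standard gene filters won't be enough. Cmss1 and Cdk8 can climb throughout one library and create an apparently old subcluster. I'll withhold them from PCA, along with Gm42418 and Malat1. They don't affect every dataset, so before subsetting I'll compare old against young separately in tubules, endothelium and macrophages. Unrelated genes shifting over twofold the same way in all three also leave the variable features, while coherent programs stay. Then I'll cluster both ways and see what survives. Aging can act everywhere too, so certainty needs replicates.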